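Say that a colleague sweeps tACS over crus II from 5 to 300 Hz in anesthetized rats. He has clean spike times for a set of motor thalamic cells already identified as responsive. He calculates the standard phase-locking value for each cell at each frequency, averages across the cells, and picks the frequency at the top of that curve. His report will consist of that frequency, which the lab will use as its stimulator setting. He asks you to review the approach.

The detail that matters is that he only wants the location of the peak in an average over responsive cells. Ordinary phase-locking values do understate locking in cells that fire at two opposite phases, which is common at 80–125 Hz in this preparation. That would affect a claim about how strongly a cell locks, or a count of how many respond. Averaged across responsive cells, however, the ordinary score still locates the best frequency. His approach fits his question, and the lab should set the stimulator to the frequency he picks.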